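A red pellet can form in Congo red broth that contains no bacteria. Gentamicin brings the dye down, probably by charge pairing. Microbiologists who estimate bacterial polysaccharide from dye leaving the liquid can therefore credit their cells with the antibiotic's work. Any total overstates one source when a second feeds it unnoticed.

Users bring our histology core plans like this one.

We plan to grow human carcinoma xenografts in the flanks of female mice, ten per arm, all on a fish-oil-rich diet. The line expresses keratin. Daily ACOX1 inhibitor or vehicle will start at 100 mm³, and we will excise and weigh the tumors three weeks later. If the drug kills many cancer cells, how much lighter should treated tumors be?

Weight, like vanished dye, has several sources, and the balance cannot tell them apart. Living cancer corresponds to the polysaccharide, and everything else in the tumor to the antibiotic's contribution. Your treated tumors may be no lighter, making an active drug look useless. Gentamicin can be left out of a broth, but these extras arise within the specimen, so the cancer must be measured directly.

On this diet, ACOX1 inhibition can remove cancer cells while size holds steady. Fluid, necrosis and possibly stroma seem to preserve the bulk, and probably the weight. Make both measures secondary, and send us complete cross-sections, including fragile ones. We will stain at least three levels for pan-keratin, identify necrosis on adjacent H&E slides, and scan edge to edge. Base efficacy on the keratin-positive cells with intact nuclei outside necrosis.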